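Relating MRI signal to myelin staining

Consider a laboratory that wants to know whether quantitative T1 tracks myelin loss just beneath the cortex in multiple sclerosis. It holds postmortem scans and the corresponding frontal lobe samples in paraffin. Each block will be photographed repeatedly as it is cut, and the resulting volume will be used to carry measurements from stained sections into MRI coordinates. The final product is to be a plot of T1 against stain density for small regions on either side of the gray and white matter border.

Such a plot depends on registration, since a small displacement can pair cortical T1 with white matter staining. Registration in turn depends on the photographs. Frontal views include anatomy lying under the translucent wax. Views at exactly Brewster's angle exclude it, but offer mainly knife tracks for the software to match. The useful illumination lies slightly off that angle.

Begin with the block's long axis horizontal, flanked by an extended, uniform light and a camera with a telecentric lens. Set both at arctan(n) from the normal, where n is the refractive index, giving approximately 57°. Orient a polarizer to admit the s-polarized reflection.

Next, cut into both gray and white matter. With the camera and polarizer stationary, bring the light a few degrees higher and direct it down onto the face. Record several offsets. Too little leaves the anatomy faint and heavily striped, whereas too much reveals buried tissue. Select the strongest contrast that has negligible show-through, even though stripes persist. Fix the light, then assign tissue classes from anatomy, because their order of brightness may invert with any adjustment.

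After acquisition, rectify the frames with an affine transform derived from a grid imaged in the cutting plane. Align them by translation solely along the direction of microtome travel. Suppress stripes either by normalizing columns to their neighbors or by masking the stripes' Fourier band outside the center. Test each with median filtering and retain the better result.

Register the MRI to this volume in 3D, for example nonlinearly with modality-independent neighborhood descriptors, and then match the sections in 2D. Small structures will generally align less well than the whole specimen, and the photographed border may be softer than on MRI.

Evidence for the lighting is limited and its mechanism unconfirmed. Before extracting any T1 values, examine orthogonal views for smearing along the cutting depth and confirm the border against the matching stains.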